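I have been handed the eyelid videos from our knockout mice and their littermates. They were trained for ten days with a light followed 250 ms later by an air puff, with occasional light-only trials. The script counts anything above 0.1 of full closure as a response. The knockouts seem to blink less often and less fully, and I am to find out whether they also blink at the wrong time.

Before averaging latencies, I should consider what gets counted. Small, randomly timed lid movements also clear 0.1, and they will make up more of the knockouts' detections. They usually pull onset and peak toward the middle of the search window, so weak learning could pass for bad timing. Refining the onset estimator would leave them in.

I will extract onset, peak time and amplitude from light-only responses with stable baselines, then plot amplitude against latency by genotype. I am looking for large blinks peaking near 250 ms and small ones strewn everywhere.

Most importantly, amplitude belongs in my primary model, fitted once for onset and once for peak:

`latency ~ genotype + amplitude + factor(day) + (1|mouse) + (1|mouse:day)`

I must not center amplitude within mouse or genotype, since that leaves the genotype difference unadjusted. I also need overlapping amplitudes.

Then I will refit with a higher cutoff, chosen blind to genotype. A shift that survives among large, similarly sized blinks supports mistiming. I will show the unadjusted estimate too, because adjustment can hide a real change in both size and timing.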